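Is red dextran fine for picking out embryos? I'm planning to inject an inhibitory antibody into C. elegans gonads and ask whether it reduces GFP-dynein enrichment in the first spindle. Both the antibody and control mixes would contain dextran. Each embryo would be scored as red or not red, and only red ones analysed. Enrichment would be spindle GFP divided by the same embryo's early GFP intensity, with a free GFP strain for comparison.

**Best answer.** Yes, that is a good use for it.

Dextran causes trouble when its brightness becomes the denominator of a spindle measurement. In early C. elegans embryos it gathers in the spindle region after the nuclear envelope breaks down. Anyone who divides a protein's signal by it therefore cancels some real enrichment, which is costly for dynein, whose enrichment is under twofold.

In your design, however, the red channel only answers whether injected material reached the embryo. An embryo contains dextran whether the dextran is evenly spread or concentrated around the chromosomes, so its distribution cannot change that answer. Your enrichment value comes entirely from the green channel, with early embryo intensity as the reference and free GFP showing what a passive protein does.

You will see the red signal brighten in the spindle area during mitosis, and you can ignore it. You have no need for a different marker or a tracer validation experiment. Put the dextran in both mixes, select the red embryos, and analyse them as planned.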